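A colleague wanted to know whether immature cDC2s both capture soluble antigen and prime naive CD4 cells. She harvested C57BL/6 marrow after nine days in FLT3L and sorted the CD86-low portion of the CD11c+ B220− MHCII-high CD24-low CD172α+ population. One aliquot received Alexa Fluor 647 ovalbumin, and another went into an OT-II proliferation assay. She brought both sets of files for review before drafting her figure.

Most people would start by placing the uptake and proliferation plots side by side and crediting both to one cell type. Here, different cells probably supply each signal. CD115+ CX3CR1+ DC-lineage precursors can fill half the parent gate, and choosing CD86-low cells enriches them further. Their heavy antigen capture inflates uptake, while their feeble priming lowers apparent potency per cell.

She should repeat the sort with cold staining for CD115, CX3CR1 and CD83, using fluorescence-minus-one controls. Her immature cDC2s are negative for all three. CD115− CX3CR1− CD83+ cells are mature cDC2s, and CD115+ CX3CR1+ cells provide the precursor comparison.

Uptake should be read per subset after one hour at 37°C versus 4°C. For priming, she should load the culture with ovalbumin at 100 µg/mL for 30 minutes, wash, sort, and titrate against 25,000 naive OT-II cells for three to five days, checking survival because precursors persist poorly. Lower fluorescence in the purified cDC2s is expected and is no reason to reject the sort.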